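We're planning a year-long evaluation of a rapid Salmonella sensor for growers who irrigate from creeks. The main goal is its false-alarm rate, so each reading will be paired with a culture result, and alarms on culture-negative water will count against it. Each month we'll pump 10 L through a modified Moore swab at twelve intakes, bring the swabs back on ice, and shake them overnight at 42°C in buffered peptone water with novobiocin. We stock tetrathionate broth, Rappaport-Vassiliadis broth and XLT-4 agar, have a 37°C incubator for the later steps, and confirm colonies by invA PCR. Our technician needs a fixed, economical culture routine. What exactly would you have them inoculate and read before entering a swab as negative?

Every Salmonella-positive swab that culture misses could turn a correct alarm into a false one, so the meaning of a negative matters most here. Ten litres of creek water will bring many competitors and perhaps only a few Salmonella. Tetrathionate and Rappaport-Vassiliadis suppress those competitors differently, so I would use both. Would two blank results then prove that the overnight culture held no living Salmonella? They would show only that none came through either broth. Selective agents can inhibit their intended target too, and cells from a creek might be unusually sensitive. Testing that possibility takes one streak that skips the broths.

Whether this streak gains anything against the heavier background cannot be settled from the facts given. Limited experimental evidence suggests that it does, often enough to matter and unevenly through the year, although the cause is uncertain. Noting which plate supplied each isolate would reveal the local pattern.

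From each overnight culture, I would have the technician inoculate an XLT-4 plate directly, 10 mL of tetrathionate with 1 mL, and 10 mL of Rappaport-Vassiliadis with 0.1 mL. Everything goes at 37°C, and after 24 hours the broths are streaked onto separate XLT-4 plates. Each plate is read at 24 and 48 hours, with suspect colonies sent for invA PCR. The swab is negative only when the direct plate and both broth plates give no confirmed colony. I am fairly confident this is a fairer reference for the sensor, though still imperfect.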